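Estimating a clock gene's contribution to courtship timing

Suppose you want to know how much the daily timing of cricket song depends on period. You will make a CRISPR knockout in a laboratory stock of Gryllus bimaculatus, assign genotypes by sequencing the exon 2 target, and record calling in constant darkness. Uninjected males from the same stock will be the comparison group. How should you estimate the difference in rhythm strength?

A quick subtraction of group means could understate the gene's contribution, because some controls may already be nulls. One white-eyed colony of this species carries a natural period deletion that stops exons 2 and 3 from amplifying. Homozygotes resemble failed PCRs and lose normal rhythms in darkness. Heterozygotes should sequence as wild type, and an edit opposite the deletion would appear homozygous. Whether other stocks carry it is unsettled.

The estimate therefore depends on verifying two intact copies in founders, outcross mates and controls. Accept uninjected animals that show two alleles at the target, or whose parents both have verified sequence and copy number across the gene.

For the rest, run replicate exon 2 qPCR on leg DNA against a single-copy autosomal reference, calibrated to an uninjected cricket with two exon 2 alleles. Validate this assay locally, since its accuracy here is not established. Keep ratios near 1 and repeat ambiguous ones. Retest values near 0.5 or zero at exon 3 to exclude primer mismatch, setting aside confirmed cases.

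If carriers appear, start by breeding only from two-copy animals, rechecking offspring and apparent edited homozygotes. Then calculate the difference between verified knockouts and verified controls.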